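Jump dilution is designed to reveal whether an inhibitor disables an enzyme for good: mix them, dilute, and see whether activity returns. A mildly reactive compound may need hours to become irreversible, probably because its permanent bond forms slowly. Diluted early, it passes for a temporary blocker.

Cancer drug assays have their own customary wait of three days. At that point, carboplatin-sensitive and resistant cells can look alike, probably because doomed cells still take up the stain. Five days may separate them. Both methods can mistake an unfinished process for one that doesn't occur.

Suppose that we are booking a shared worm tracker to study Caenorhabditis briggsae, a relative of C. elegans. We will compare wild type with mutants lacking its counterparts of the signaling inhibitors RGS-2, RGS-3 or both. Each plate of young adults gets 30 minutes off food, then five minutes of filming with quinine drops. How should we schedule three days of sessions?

This timetable gives untested, impaired strains a single appointment, and any that run late will be scored as failures. The wait off food is the equivalent of the incubation or drug exposure, with the double mutant most at risk of being called insensitive.

In C. elegans, early testing can even reverse the verdict. Single mutants move from weak avoidance to hypersensitivity by 30 minutes, while the double requires 45 to 60. For C. briggsae this is only a suspicion, which a time course should settle.

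Book enough slots to film every genotype, wild type included, at 10, 30, 45 and 60 minutes, using separate, staggered plates. Include buffer, 1 mM and 10 mM quinine as starting doses. Test whether the differences from wild type change with time, and reserve later slots in case any is still growing at an hour.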